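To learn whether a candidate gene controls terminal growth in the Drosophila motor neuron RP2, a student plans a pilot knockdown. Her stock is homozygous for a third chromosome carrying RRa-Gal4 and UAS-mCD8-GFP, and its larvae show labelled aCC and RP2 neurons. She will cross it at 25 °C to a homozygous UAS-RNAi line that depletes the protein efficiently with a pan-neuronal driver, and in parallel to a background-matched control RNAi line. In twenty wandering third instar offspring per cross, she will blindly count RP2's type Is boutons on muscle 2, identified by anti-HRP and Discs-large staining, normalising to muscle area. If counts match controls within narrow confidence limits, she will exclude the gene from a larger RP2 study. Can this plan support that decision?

If the gene is unnecessary in RP2, she should see equal bouton counts in the two crosses. I need to work out whether she could get the same result with a gene that matters.

The scoring seems sound. RP2 supplies the type Is terminal on muscle 2, and Discs-large helps distinguish it from type Ib. Blinding, normalisation and the matched control cover observer bias, muscle size and background. Narrow confidence limits would deal with simple lack of power, provided larvae are the replicates.

The hairpin works with a pan-neuronal driver, but that tells me little about depletion under RRa-Gal4. Could this driver be confined to the embryo? Labelled larval neurons are some reassurance, although GFP can outlast expression. More importantly, that labelling was seen in homozygotes, with two copies of the driver. The offspring will have only one, and Gal4 will be shared between the reporter and the hairpin. I would expect weaker expression, and these eve-derived drivers can be patchy, leaving RP2 in some segments with little or none.

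Would she notice? Anti-HRP and Discs-large reveal the terminal whether or not its neuron expresses Gal4. She could therefore count many effectively untreated neurons and obtain a tight match to controls. More larvae would only make that misleading answer more precise. Choosing GFP-positive terminals would remove the silent neurons, though visible GFP still wouldn't prove that the target protein had fallen during terminal growth.

As written, then, a null result cannot justify exclusion. I would keep the crosses but score only GFP-positive RP2 terminals in both, using anti-GFP if necessary. I would also stain for the target protein in labelled RP2 neurons from these offspring and controls, early and late in larval growth. She should drop the gene only if depletion is strong and the counts still match.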